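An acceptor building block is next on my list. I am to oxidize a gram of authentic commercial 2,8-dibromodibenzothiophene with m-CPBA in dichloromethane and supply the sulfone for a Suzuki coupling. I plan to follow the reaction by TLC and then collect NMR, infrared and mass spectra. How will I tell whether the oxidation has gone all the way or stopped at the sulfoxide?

Is there any reason to question the skeleton before I think about oxidation state? There would be if my material came from heating 2,2′-bis(methylthio)-5,5′-bis(corannulyl)-1,1′-biphenyl with excess tert-butylthiolate in DMF at 160 °C. That gives mainly a dibenzothiophene, which can pass for the expected disulfide. But I am starting from an authentic dibenzothiophene. Its ring is already closed and it has only one sulfur, so I can go straight to counting oxygens.

First, I'll work out the charge. At about 342 g/mol, one gram is 2.92 mmol. The sulfone needs two equivalents of peracid, so I'll use three, or about 8.8 mmol, correcting the weight for the assay on the bottle.

Second, I'll add the oxidant in portions to the cooled solution and let it warm to room temperature. On TLC, I'll watch the starting material disappear and then wait for the polar sulfoxide spot to go too, since the second oxidation is slower.

Third, I'll destroy the remaining peracid with aqueous sulfite, wash out the chlorobenzoic acid with bicarbonate, and collect the product. The sulfone may be poorly soluble, so I won't discard any precipitate unexamined.

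Fourth, I'll compare masses using the same peak of the dibromo isotope cluster each time. A gain of 15.995 means sulfoxide, and a gain of 31.990 means sulfone. In the infrared, the sulfone should have strong bands near 1300 and 1160 cm⁻¹, whereas a sulfoxide absorbs at roughly 1050 cm⁻¹.

Fifth, I'll use NMR for purity. Either oxidation moves the bay protons upfield by roughly 0.3–0.4 ppm, so that movement won't tell me which oxide I have.

If sulfoxide remains, I'll give it more oxidant and time. Once the material is clean and has gained two oxygens, I'll hand it over for coupling.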